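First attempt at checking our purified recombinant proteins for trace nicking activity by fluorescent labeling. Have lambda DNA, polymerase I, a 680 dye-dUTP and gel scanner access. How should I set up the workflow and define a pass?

Incubate each protein with lambda, remove the protein, then label any new nicks with polymerase I. Start with 500 ng DNA in 20 µL of working buffer containing 5 to 10 mM magnesium, for four hours at 37°C. Test your intended protein concentration and five to ten times that. Clean up gently with beads, avoiding vortexing.

Label 100 to 200 ng using roughly 2 units of DNase-free polymerase I, 10 µM each of dATP, dCTP and dGTP, and 1 to 2 µM dye-dUTP for 30 minutes at 16°C. Stop with 20 mM EDTA and pass each reaction through a P30 gel-filtration spin column, since some dye-dUTP stocks contain fluorescent impurities that migrate with DNA and can mask trace nicking. Run on 0.8% agarose with Orange G loading buffer, since blue dyes can fluoresce near 700 nm. Scan, then post-stain to normalize for DNA.

Include matched storage-buffer, no-polymerase and no-DNA controls (the last two should be nearly blank after the column), plus a dilution series of nickase or DNase I. Spike a low dose into each protein too, to reveal inhibition.

Using triplicates, pass a protein if its signal stays below the buffer mean plus three standard deviations, its DNA remains intact, and its spike is detected. Treat that cutoff as provisional until you have several runs, and report activity as below your lowest reliably detected standard. If lambda's existing nicks and ends give too much background, switch to supercoiled plasmid.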